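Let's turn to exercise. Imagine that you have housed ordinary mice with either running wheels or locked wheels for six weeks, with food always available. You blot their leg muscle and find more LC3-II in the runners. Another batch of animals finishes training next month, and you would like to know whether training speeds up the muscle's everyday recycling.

Nothing blocked degradation here, so that band cannot give you a rate. Inject colchicine intraperitoneally, 0.4 mg/kg daily for two days, harvest at 48 hours, and subtract each group's vehicle mean from its colchicine mean. Fed mice usually accumulate LC3-II, which lets you compare genotypes, or here training groups, without fasting. Experience varies between laboratories, so test your fed, sedentary wild types first. If nothing accumulates, or you're asking about induced flux, add groups given a short, approved, monitored fast during treatment. Don't push the dose, because 0.6 mg/kg can kill mice.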